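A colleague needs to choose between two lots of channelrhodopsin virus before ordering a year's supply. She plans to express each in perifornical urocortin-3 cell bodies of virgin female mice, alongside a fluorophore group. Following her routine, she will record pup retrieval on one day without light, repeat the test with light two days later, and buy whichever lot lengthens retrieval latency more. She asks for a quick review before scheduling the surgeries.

Virgin females that have had one unstimulated pup test keep retrieving promptly when these neurons are later activated. The probable reason is that the first test teaches them to parent. Her opening day could therefore make two perfectly good lots look inactive, leaving the purchase to be decided by noise.

She should delete that day and deliver light from each female's first contact with pups. Room and tether habituation can stay, provided no pups are present. A serviceable replacement is three sessions, ON, OFF and ON, evenly spaced at least 24 hours apart, with about fifteen females per group. The fluorophore animals need the same light in the same order.

Her comparison then becomes each lot against the controls across sessions. She should test the group-by-session interaction and treat failures to retrieve as censored latencies. Controls should speed up, while females with an effective lot lag mainly in the last session. The middle session follows stimulation and cannot stand in for her baseline.

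I recommend approving the surgeries with this revised order, and comparing the lots on their second-ON deficits relative to controls.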